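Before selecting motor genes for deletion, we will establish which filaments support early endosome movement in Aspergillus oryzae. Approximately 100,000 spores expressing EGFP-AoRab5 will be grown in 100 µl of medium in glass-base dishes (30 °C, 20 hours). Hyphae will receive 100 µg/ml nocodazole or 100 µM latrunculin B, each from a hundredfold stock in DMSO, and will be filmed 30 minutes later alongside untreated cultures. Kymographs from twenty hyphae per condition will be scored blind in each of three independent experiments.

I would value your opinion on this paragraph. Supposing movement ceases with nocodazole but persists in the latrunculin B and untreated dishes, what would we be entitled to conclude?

The natural reading is that early endosomes move along microtubules and do not need actin filaments for that movement. Nocodazole depolymerises microtubules, latrunculin B prevents actin assembly, and both doses are ample for a 30-minute treatment. Blind scoring of twenty hyphae in each of three experiments is sufficient for a difference as stark as moving versus stopped.

The feature that could give pause is that the comparison cultures are untreated, whereas a hundredfold stock brings in 1% DMSO. Could the solvent have stopped the endosomes? For that to explain the result, 1% DMSO would have to abolish transport within half an hour. Fungal hyphae generally tolerate that exposure well, and, more decisively, your latrunculin B dishes receive the same amount for the same time. Their endosomes keep moving, so neither the solvent nor the act of adding it accounts for the arrest with nocodazole. A DMSO-only dish would have been necessary had both drugs stopped movement, or if you wished to interpret a modest change in speed, but this outcome does not depend on one.

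You would therefore be entitled to conclude that long-range movement of AoRab5-labelled early endosomes requires intact microtubules and continues under actin-depolymerising treatment. This fits the established mechanism in filamentous fungi, in which kinesin-3 carries early endosomes towards microtubule plus ends and cytoplasmic dynein carries them towards minus ends. In the paragraph itself, I would simply state that both treatments contain 1% DMSO, so that readers see the match at once.

The straightforward reading holds, and it gives you good grounds to put the kinesin-3 orthologue of Aspergillus nidulans UncA and the dynein heavy chain ahead of the myosins on your deletion list.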